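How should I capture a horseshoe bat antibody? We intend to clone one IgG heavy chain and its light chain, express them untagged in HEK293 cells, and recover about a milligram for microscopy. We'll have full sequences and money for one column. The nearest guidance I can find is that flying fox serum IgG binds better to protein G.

Best answer: That guidance summarises a crowd of molecules, and you will be purifying just one. An overall preference needn't be shared by every contributor. Serum may include several subclasses, so even serum from your own species could steer you away from a good resin.

Black flying fox IgG1 shows the risk. Made recombinantly, it purifies on protein A as well as G, contrary to what serum suggests. Subclass mixture is the suspected reason, and none of this guarantees binding for your bat.

Identify your subclass, align its Fc with human IgG1, and examine both resins' contact residues at the CH2–CH3 junction. If the protein A footprint is largely conserved, try a little of that resin before buying the column. Load below capacity, elute at pH 3.0 and neutralise promptly. Track the heavy chain, and choose protein G if substantial intact antibody flows through.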